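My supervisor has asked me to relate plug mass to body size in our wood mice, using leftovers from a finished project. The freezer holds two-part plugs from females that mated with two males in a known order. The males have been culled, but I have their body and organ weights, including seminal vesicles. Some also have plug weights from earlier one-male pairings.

I cannot treat the two parts as one per male. In bank voles, a tidy split can leave both males' material at the cervix and only some of the second male's behind. The evidence is slight, but without labelling I cannot rule that out in wood mice. I will log the pieces, leave both individual masses missing and report how many cases that removes. Next I will check whether seminal vesicle mass predicts plug mass in the one-male pairings. If so, it becomes my proxy. Otherwise, I will use those pairings alone.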